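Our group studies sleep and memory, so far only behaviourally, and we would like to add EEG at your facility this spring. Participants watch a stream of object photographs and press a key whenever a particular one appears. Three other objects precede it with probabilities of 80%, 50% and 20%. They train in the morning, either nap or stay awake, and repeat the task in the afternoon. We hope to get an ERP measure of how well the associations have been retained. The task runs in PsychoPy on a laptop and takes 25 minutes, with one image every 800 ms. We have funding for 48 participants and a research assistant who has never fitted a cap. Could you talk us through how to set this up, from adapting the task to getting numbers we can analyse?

Your task should transfer well. I would measure the parietal positivity to the 80% versus 20% predictor, and compare its change across sessions between groups. However, it may track whether people use the predictor to prepare, so a nap could enlarge it through attention alone. Evidence on this is mixed, so run step 9 before calling it retention.

1. Adapt the timing. Slow the stream to about 1,000 to 1,200 ms per image with slight jitter to reduce overlap, or keep 800 ms if comparability with earlier studies matters more. Aim for 80 to 100 presentations of each predictor per session, and counterbalance objects across roles.

2. Separate retention from relearning. The afternoon task teaches the associations again, so plan to examine its first block separately. Making all predictors 50% valid is an alternative, though the effect will fade during testing. Test knowledge separately after that first block, with verbal reports and forced choices.

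3. Add event markers. Send a distinct code for each image type through a USB trigger interface using PsychoPy's callOnFlip, and verify timing with a photodiode on that laptop.

4. Train your assistant. Allow five to ten supervised fittings, and initially 45 minutes per setup.

5. Record 32 channels at 500 Hz, plus mastoids and eye electrodes. Add chin EMG to score sleep during a 90-minute nap opportunity. Leave the cap on in both groups and recheck impedances before retesting. At one participant daily, allow ten to twelve weeks.

6. Pilot six to eight people through the whole day, checking data quality and that responses are faster after stronger predictors.

7. Process in MNE-Python or ERPLAB. Filter at 0.1 to 30 Hz, reference to averaged mastoids, remove blinks with ICA, and epoch from 200 ms before to 800 ms after each predictor. Subtract the prestimulus baseline and reject remaining artefacts.

8. Export mean amplitudes around Pz in a preregistered window, such as 300 to 600 ms. Compare the afternoon difference between groups, adjusting for its late-morning value.

9. Within each participant and session, compare 80% and 20% trials matched on target reaction time (within 5, 10 and 15 ms), then the fastest and slowest thirds of 80% trials. Pairs will be scarce, so judge at group level, separating people who can report the associations. If matching removes the difference and speed reproduces it, interpret it as cue use.

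With 24 per group, you have 80% power only for large effects, around d = 0.8, so keep reaction time as the primary outcome. If participants can return, running both conditions with different objects would usually improve power.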